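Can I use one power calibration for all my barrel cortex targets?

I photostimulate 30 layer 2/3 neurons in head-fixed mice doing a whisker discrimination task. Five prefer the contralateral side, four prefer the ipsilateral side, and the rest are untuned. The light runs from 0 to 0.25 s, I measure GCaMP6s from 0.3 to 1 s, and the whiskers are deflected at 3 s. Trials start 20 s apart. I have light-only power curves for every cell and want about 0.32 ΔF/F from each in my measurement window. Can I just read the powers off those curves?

The standard practice is to read the powers off the light-only curves, and its weakness is that those curves miss what happens when whisker input arrives along with the light. In that situation, cells well driven by the whiskers give about their light response plus their sensory response, with no discount for inhibition. Untuned and oppositely tuned cells end up around 0.1 ΔF/F short of that sum.

Your measurement ends two seconds before the whiskers are deflected, though. The deflection cannot affect a response you have already recorded, and the previous one is 17 s in the past at light onset. So yes, use the curves, and treat all 30 cells alike.

1. Make sure that the curves were collected with the same 0.25 s illumination, the same 0.3 to 1 s window and the same baseline definition as your task trials.

2. Fit a smooth, rising curve to each cell's mean responses, and interpolate the power that gives 0.32 ΔF/F. Replace cells that cannot reach it within your rig's safe power range.

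3. Build the full stimulation pattern with those powers, correcting for any loss of efficiency towards the edge of the field. Check the total power under the objective.

4. Test the whole pattern with light alone. Cells stimulated as a group may respond differently from cells stimulated singly, so make any final adjustments at this stage.

5. Run the task, taking each baseline just before light onset. Compare each cell's mean with 0.32, and use its trial-to-trial variability to judge whether a miss is meaningful.

6. Repeat a short light-only block at the end to detect drift in focus or responsiveness.

You do not need extra power for the untuned or ipsilateral-preferring cells, or less for the five contralateral-preferring ones. Revisit that only if you move the light into the deflection period.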